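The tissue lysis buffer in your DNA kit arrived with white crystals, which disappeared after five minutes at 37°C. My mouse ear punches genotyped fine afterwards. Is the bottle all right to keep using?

Yes, the bottle is fine to keep using. The crystals were almost certainly detergent, usually SDS, which comes out of tissue lysis buffers when they get cold in transit. Warming is the standard remedy and does the buffer no harm, and your successful genotyping shows that it is working.

Store it tightly capped at room temperature, ideally around 20 to 25°C, and away from cold windows or air conditioning vents. If other kit components need refrigeration, put those in the fridge separately. The original expiry date still applies.

Have a quick look at the bottom of the bottle before each batch, as crystals can return after a cold night. If they do, warm it at 37°C until it is completely clear, then swirl or invert gently, since shaking makes it foam. You can repeat this whenever needed. Always dissolve everything before pipetting, because drawing liquid from above the crystals gives those samples too little detergent and leaves the remainder too concentrated.

If your lab is often chilly, divide the clear, mixed buffer into a few smaller tubes, which will warm through while you label your samples. Keep the ear punches off ice once the buffer is on them, too, or the detergent may precipitate again. Otherwise, carry on with your usual volumes and digestion time. There is no need to repeat the samples you have already run.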